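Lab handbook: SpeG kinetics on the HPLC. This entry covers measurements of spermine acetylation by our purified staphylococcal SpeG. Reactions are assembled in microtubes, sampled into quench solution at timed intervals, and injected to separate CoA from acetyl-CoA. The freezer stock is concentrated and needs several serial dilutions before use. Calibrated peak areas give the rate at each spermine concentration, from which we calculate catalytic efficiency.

1. Put spermine in every enzyme diluent, because its binding between subunits appears to prime SpeG. Adding polyamine-free enzyme last can give sigmoidal curves and efficiencies around a thousandfold too low, whatever the detector.
2. Pre-incubate each tube at its test concentration, counting carryover. No duration is established, so extend the wait until rates level off.
3. Start with acetyl-CoA, so that priming precedes catalysis.
4. Include otherwise identical tubes started with buffer-diluted enzyme, because the gain due to priming alone is uncertain.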